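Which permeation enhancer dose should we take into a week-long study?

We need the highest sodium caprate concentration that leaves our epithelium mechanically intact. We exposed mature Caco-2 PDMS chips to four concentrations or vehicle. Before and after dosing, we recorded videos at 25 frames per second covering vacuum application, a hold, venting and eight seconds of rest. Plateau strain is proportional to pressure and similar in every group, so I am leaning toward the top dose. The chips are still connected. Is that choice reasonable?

The eight seconds after venting are the most useful part of your videos. The plateau mainly reflects PDMS stiffness and could look normal at a destructive dose. Recovery also reflects tissue damping, which can make it take around 50% longer.

Extract the retardation time τ before choosing. Track two landmarks, convert their spacing to strain, omit any instantaneous jump, and fit ε(t) = ε_rest + A·exp(−t/τ). Inspect the residuals and watch for focus drift.

Image the junctions if you can do so live. Then give each chip about an hour of trypsin, confirm that it is bare, and record more releases through the same connections. This captures the delay from PDMS and pneumatics together.

For each chip, compare τ_after − τ_bare with τ_before − τ_bare. Advance the highest dose that preserves this excess as well as vehicle does, allowing for scatter, and keep monitoring it during the week.

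This readout has worked unevenly across laboratories. If your vehicle chips match their bare values, check maturity and venting speed, and base the dose on junction imaging until that is resolved.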